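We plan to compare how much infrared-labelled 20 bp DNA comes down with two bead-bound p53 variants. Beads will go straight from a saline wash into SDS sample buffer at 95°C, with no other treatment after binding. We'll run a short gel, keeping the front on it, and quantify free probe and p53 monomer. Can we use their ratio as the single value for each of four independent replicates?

Your analysis counts on denaturation to clear one component completely from another. That can fail when a component is anchored or enclosed by something that withstands the treatment. After mild glutaraldehyde fixation, for example, p53 carries short duplexes through a cold SDS gel, and dye appears at the tetramer and above. Counting only free probe would then miss some of the DNA.

Your complexes never meet a crosslinker, though. Only noncovalent contacts with folded p53 hold the DNA, and hot SDS unfolds the protein and releases it.

Use the ratio as planned. Subtract local background, divide the free-probe signal by the monomer stain within their linear ranges, and compare the variants using one value from each independent pull-down.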